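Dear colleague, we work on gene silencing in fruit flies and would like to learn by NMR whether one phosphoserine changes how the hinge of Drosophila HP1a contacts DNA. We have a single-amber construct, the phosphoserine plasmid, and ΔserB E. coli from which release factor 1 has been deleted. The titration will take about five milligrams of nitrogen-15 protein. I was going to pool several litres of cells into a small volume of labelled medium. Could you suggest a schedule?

Please drop the pooling step. In at least one host of this type, high-density labelling makes ample full-length reporter that is mostly unphosphorylated. Your titration could then miss a real effect. Low-density growth at 37°C raises phosphorylation there to roughly 80–90% or better, so make it your default.

On day one, put about 10 colonies into 25 mL of ZY non-inducing medium with antibiotics and shake overnight at 37°C.

On day two, transfer 1 mL into each 100 mL of complete medium in 500 mL baffled flasks. Shake at 200 rpm and 37°C. Induce at OD600 about 0.8 with 0.11 mM IPTG, then pellet the cells after about 4 hours.

On day three, purify the hinge and run it beside unphosphorylated protein on a Phos-tag gel.

Because this protein is new and other strains are untested, go through the schedule once with a single unlabelled flask. Expect almost all the product in the slower band. Then switch to the nitrogen-15 version of that medium, with enough flasks to supply five milligrams.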